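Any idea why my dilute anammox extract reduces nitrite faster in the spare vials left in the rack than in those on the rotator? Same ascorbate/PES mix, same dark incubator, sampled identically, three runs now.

It's most likely the rotation itself, since agitation can lower nitrite reduction by anammox extracts in ascorbate/PES. Mix once and incubate everything standing. Keep a shallow layer under a large headspace, such as 0.3 mL in a 20 mL vial. That helps, probably because inhibitory NO diffuses out even without mixing.

Why agitation hurts is uncertain, but there are two possibilities you could test.

1. Rotation mixes in residual or leaking oxygen, which oxidises reduced PES and drains the ascorbate. Flush longer and use degassed butyl stoppers.
2. Dilute protein denatures at the moving gas interface or sticks to the walls and stopper. Add 0.5 mg/mL BSA.

Compare standing and rotating vials as usual, with BSA, and with stricter deoxygenation, including no-extract blanks. Rescue by BSA points to surface damage, and rescue by deoxygenation to oxygen.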